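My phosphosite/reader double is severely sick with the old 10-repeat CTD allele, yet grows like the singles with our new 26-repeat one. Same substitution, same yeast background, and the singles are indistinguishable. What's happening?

Most likely the 10-repeat tail is a sensitized background. Budding yeast normally has about 26 repeats and needs roughly eight to survive, so ten leaves little reserve. Each single can cope while the double falls below a threshold.

Combine the reader mutation with an unsubstituted 10-repeat CTD. If that is sick too, the interaction is with length. If it's healthy, the phosphosite matters when repeats are scarce.

Also sequence both tails, since repeats recombine and any unsubstituted ones in the new allele could rescue it. Compare Rpb1 levels with an antibody outside the CTD, and remake both doubles in the same vector or locus to exclude expression differences and suppressors.

Base your conclusions on the full-length allele, testing it at 16 °C, at 37 °C and without inositol for a subtler interaction.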